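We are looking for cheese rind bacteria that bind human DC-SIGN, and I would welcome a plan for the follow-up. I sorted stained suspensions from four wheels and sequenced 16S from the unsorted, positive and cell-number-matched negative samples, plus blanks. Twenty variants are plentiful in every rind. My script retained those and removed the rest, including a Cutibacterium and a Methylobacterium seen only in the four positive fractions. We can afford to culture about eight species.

Reserve places for the two organisms your script removed. Cells too scarce to register in rind can become visible once the lectin selects them. They might have come from a cheesemaker's skin or the wash water, but they could bind DC-SIGN either way.

1. Keep them unscored, since they have no measured starting abundance. Their recurrence, together with their absence from blanks and negative fractions, justifies a test. The success rate for such picks is not established.

2. Fill the remaining places from the twenty plentiful variants. Multiply the proportion of positive events by each variant's positive-to-input abundance ratio, and rank the averages across wheels.

3. Grow pure cultures matching the exact variants, covering each species where a match is ambiguous.

4. Stain at your sorting concentration and in a dilution series, including unstained and detection-antibody-only tubes. Count binding as specific only if mannan and 10 mM EGTA each reduce it. A negative may reflect the strain or medium.

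5. If either recovered organism passes, report that it binds and was detected only after sorting. Placing it in the rind requires independent evidence, such as targeted qPCR.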